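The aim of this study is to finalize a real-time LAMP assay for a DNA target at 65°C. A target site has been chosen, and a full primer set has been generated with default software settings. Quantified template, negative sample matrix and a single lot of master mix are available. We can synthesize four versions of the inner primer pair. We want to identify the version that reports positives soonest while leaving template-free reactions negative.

Design. The variable will be stem length, reduced in F1c and B1c simultaneously by 5′ truncation. Default stems of 20-22 nt and Tm 65°C are often slower or noisier than much shorter ones, so a screen confined to the defaults can overlook the optimum. Intramolecular folding probably explains why short stems still work.

The four versions will approximate 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C. These are nearest-neighbor values for the isolated stems, and AT-rich sequence may need more bases. We will stop there because stems near 10 nt tend to slow amplification. All other segments and primers remain constant. Full-length FIP and BIP will be examined closely for dimers.

Analysis. Each version receives replicate positives and no-template controls for 90 minutes. Its worst control classifies it as minimal, weak at endpoint, amplifying after 45 minutes or amplifying sooner. We will rank by cleanliness in that order, then by speed, without interpolating between lengths. If every version is dirty, the site will be replaced.

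Confirmation. Support for these ranges is narrow, so the winner must pass about 20 negatives and a dilution series in matrix.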